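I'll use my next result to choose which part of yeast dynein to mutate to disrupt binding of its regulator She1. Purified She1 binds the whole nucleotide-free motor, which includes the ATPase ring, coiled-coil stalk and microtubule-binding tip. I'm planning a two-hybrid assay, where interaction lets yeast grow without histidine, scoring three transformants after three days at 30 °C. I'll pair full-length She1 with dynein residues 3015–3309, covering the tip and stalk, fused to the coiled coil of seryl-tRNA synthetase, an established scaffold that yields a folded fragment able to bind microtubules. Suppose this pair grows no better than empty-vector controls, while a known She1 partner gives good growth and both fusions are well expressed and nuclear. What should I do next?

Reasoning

It would be tempting to turn to the ATPase ring, but that depends on whether your fragment could have shown binding at all. Poor expression, exclusion from the nucleus and an inactive She1 fusion are largely answered by your controls. Gross misfolding is also unlikely, given that this scaffold yields a fragment that binds microtubules.

Being folded does not put the tip in the right state, however. Dynein's two stalk helices slide against each other during the ATPase cycle, switching the tip between conformations with high and low microtubule affinity. The nucleotide-free motor, which you know She1 binds, has the high-affinity form. Fusing the stalk to the synthetase coiled coil fixes the helices in whichever alignment the junction dictates, and even the low-affinity form binds microtubules weakly. If She1 recognises the nucleotide-free conformation and your fusion holds another, you would see no growth even with every contact residue present. The residue boundaries alone do not tell me which state you have.

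There is also the possibility that She1 touches both this region and another part of the motor, or binds the fragment too weakly to activate the reporter. A different partner giving good growth does not establish sensitivity to that interaction. More transformants or longer incubation would not distinguish these explanations, and each leaves you at real risk of mutating the ring while the site lies elsewhere.

I would therefore treat the negative as inconclusive and return to the purified binding assay that already works. Compare the intact nucleotide-free motor with one lacking only the microtubule-binding tip, with the stalk helices joined by a short linker, across a range of She1 concentrations. Check by gel filtration that the deletion remains a well-behaved motor. Lost binding would make the tip your first target for mutations, whereas unchanged binding would direct you to the stalk or ring. I cannot say which you will find, but I am confident that this two-hybrid result cannot exclude the tip.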